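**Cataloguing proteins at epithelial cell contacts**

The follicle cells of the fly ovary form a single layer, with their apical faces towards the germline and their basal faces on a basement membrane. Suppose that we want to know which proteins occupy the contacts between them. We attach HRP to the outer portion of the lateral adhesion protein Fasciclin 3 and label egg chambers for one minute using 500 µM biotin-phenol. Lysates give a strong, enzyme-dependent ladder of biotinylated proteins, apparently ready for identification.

Enzyme dependence establishes only that HRP made the label. Although the labelling radius is often quoted as 20–300 nm, these conditions can deposit biotin mainly on basement membrane micrometres away. The probable, though unproven, reason is that surplus radicals exhaust local targets and diffuse to tyrosine-rich matrix.

Radical production must therefore be reduced until the biotin image matches the bait. Incubate samples for 30 minutes in 500, 50, 40, 20 or 10 µM substrate, react for one minute with 1 mM peroxide, and quench. Alternatively, cut the reaction to 15 seconds. Stain for both bait and biotin, and compare their peaks across the whole epithelium. Include an apical bait, whose distance from the matrix makes displacement obvious.

Score each cell as R = (bait-domain intensity − background) / (matrix intensity − background). Adopt a condition that combines high R with aligned peaks and dependable detection.

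These doses rest on limited imaging in one tissue, so verify them under the microscope, and repeat the series whenever the compartment or sample preparation changes.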